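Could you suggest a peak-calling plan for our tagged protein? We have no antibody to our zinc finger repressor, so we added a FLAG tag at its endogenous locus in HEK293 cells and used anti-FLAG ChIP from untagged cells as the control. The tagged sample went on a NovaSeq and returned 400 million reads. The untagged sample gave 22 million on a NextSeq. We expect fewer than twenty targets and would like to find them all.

Call peaks on five random subsets of the tagged library, each close to the control's depth. Your untagged cells play the part of a knockout, and the libraries differ eighteenfold. MACS2's internal scaling does not reproduce a shallower library, and with so few targets, using everything may cost about half of them.

Before removing duplicates, run `samtools view -b -s 1.06` for 24 million reads, and repeat with a new seed before the decimal point. Call each subset against the untagged sample at q = 0.05. Call all 400 million once as well, since the effect is not widely tested, and set that result aside if it is shorter.

Next, look for sites the threshold excluded. Estimate fragment length L by strand cross-correlation, rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, and retain peaks that consistently pass an irreproducible discovery rate of 0.01 across all pairs. If these match the default calls, strictness probably isn't limiting your list. If they don't, vary the subset depth until it stabilizes. Confirm the sites in an independently grown culture.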